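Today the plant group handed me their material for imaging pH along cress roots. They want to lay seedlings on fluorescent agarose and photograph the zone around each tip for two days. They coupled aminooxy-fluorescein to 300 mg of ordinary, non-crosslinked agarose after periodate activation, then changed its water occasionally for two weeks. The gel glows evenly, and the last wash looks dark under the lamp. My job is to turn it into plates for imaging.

A map around a root needs an indicator that stays put, and that dark wash does not establish this. Agarose can give up unreacted dye so slowly that tens of percent of its signal remain mobile after weeks. Such dye could wander or enter the root, changing brightness for reasons unrelated to local gel pH.

What matters most is dissolving the polymer and recovering it from acetone. After setting aside a scrap, I'll work in dim light with solvent-resistant filters. For 300 mg, I need to filter off the liquid and rinse with 200 mL water, 300 mL acetone and 10 mL DMSO. The solid then goes into 40 mL DMSO for about 90 minutes, until fully dissolved. I'll add acetone until dense material stops appearing, collect it, rinse with 200 mL acetone and leave it overnight in 400 mL acetone.

Next morning I'll filter and rinse with 100 mL water followed by 200 mL acetone. After two days of air-drying, it can stay sealed at 4 °C.

My release test will be fluorescence recovery after photobleaching. I'll dissolve some in boiling water, set a 1.5% gel and submerge it. On the confocal, I'll record a baseline about 100 µm above the glass, bleach a 10 µm spot and image for 500 seconds. I want several spots, including one watched for 1–2 hours in case recovery is slow.

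From the prebleach intensity Ipre and the first postbleach intensity I₀, I get R(t) = [I(t) − I₀]/[Ipre − I₀]. Its plateau estimates the share of dye that moves and should be zero within noise. The untreated scrap is my positive control. Any refilling, or a spot that is hard to bleach, sends the batch through DMSO, precipitation and soaking again.

Support for this cleanup is limited, so my own test decides. Seedlings go on once it passes.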